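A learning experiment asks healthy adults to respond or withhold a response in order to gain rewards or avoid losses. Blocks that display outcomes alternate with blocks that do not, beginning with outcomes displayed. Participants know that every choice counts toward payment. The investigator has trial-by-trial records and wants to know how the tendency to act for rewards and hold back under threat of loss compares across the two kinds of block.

**1. What should the investigator predict, and why?**

She should predict greater Pavlovian bias without feedback, perhaps by two-fifths. Hidden outcomes may seem to offer a neutral view of learning, but cues retain their value and pressing tends to decline mainly for loss cues. Go-to-avoid worsens, nogo-to-avoid improves, and the win conditions move less. Overall accuracy can therefore rise along with bias.

**2. How should she estimate the difference?**

She first computes accuracy by participant, condition and block. Keeping block types separate, she calculates:

bias = (go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win)

Next she fits the mixed model accuracy ~ action × valence × block type × centered block number. Nogo, avoid and no-feedback take +0.5, and the other levels take −0.5. A positive action × valence × block type term indicates extra bias without feedback, and its participant random slope stays in if estimable.

She estimates the time trend, because no-feedback blocks occur later and practice need not reduce bias. She then reports the change in each condition, in overall accuracy, and in go minus nogo accuracy. This shows whether conflict conditions deteriorated or compatible conditions improved.

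**3. What must she check before explaining an increase?**

Trial-level logistic regression will show whether it depends on the percentage scale. Comparing each no-feedback block with its neighbors checks for nonlinear learning.

Two causes remain plausible. Diminished perceived control could favor Pavlovian responding, or general caution could enlarge the interaction while go-to-win sits near ceiling. To distinguish them, she should compare models letting go bias, Pavlovian weight or both differ by block type, and measure or manipulate perceived control.

The expected increase rests on little evidence, and its size is uncertain. It may not hold for patients, prolonged extinction or blocks with nothing at stake.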